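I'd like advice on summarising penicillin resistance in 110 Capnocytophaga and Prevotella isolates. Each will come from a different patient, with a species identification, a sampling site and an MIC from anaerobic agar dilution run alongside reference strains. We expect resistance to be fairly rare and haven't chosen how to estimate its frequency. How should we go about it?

A claim of rarity rests on the negative results, so I first ask what produced them. If a proxy test systematically misses positives, the frequency comes out low, and no confidence interval reveals it. Penicillin gradient strips can do this in your organisms, reading below the reference MIC for reasons that remain unknown.

That problem requires a strip somewhere in the measurement, and you have none. Your MICs will come from agar dilution, the very method used to confirm susceptible strip results.

So take the ordinary route. Apply one stated breakpoint, divide the resistant isolates by the number tested, and give a 95% Wilson interval, overall and for each genus. You need no retesting or upward adjustment. If the whole interval is low, you can describe resistance as uncommon in this population.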